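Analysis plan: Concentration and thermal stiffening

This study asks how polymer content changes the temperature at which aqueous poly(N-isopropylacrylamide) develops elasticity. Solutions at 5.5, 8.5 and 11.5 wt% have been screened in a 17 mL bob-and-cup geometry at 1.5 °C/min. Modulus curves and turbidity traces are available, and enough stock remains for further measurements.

The primary outcome will be the G′ upturn at heating rates slow enough that it no longer moves. To identify those rates, we will test fresh samples of every concentration at 0.2, 0.4, 0.8 and 1.5 °C/min. Screening values alone could be underestimates, plausibly because the sensor lags the solution. Since this effect is not found consistently across laboratories, a submerged thermocouple will check its direction and magnitude here. We will interpret the outcome as pre-gel association, with gelation and clouding determined separately.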